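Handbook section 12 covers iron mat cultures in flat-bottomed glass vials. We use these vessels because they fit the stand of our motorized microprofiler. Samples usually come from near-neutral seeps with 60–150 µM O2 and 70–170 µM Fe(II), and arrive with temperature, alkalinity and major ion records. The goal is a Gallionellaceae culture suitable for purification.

Cast the FeS as a slanted wedge on plain agarose, and leave an exposed shelf beside it. Cells descend with the oxides they make, and a floor covered in FeS would leave them almost without oxygen. The volumes below suit 10 mL tubes, so treat them as starting points for vials.

1. Copy the seep's Na, K, Mg and Ca, verifying conductivity, because generic medium tends to enrich less well. Provide vitamins, trace metals, 0.2 mM ammonium and 0.3 mM phosphate. Restore field pH and alkalinity with bicarbonate and CO2 after autoclaving.
2. Let 1–2 mL of sterile 0.5% agarose in medium solidify for 30 minutes. This forms the landing surface.
3. Blend FeS suspension 1:1 with medium, add 1.3% agarose and autoclave. Set 0.5–0.8 mL against one wall with the vial held at 45°. Reject vials whose base is completely covered, since they have no shelf.
4. Overlay with 4 mL of liquid medium under air. Air compensates for the downward decline in oxygen. A soft gel overlay would supply too little O2 and Fe(II) and might feed heterotrophs.
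5. Monitor blanks for a fortnight by microelectrode and colorimetric iron assay, sampling at the shelf because cells will collect there. Expect roughly 70–80 µM O2 and 40–150 µM Fe(II) in tubes. Vials may differ, so alter wedge size or fill depth to approach the seep values.
6. Introduce 100 µL of 10^-4 to 10^-6 mat dilutions, and incubate for 14 days in darkness at seep temperature. Include the highest dilution, which carries fewer competitors.
7. Assay shelf precipitate by qPCR. The Gallionellaceae to total bacterial 16S ratio ranks cultures but does not count cells.
8. Purify the best through three or four dilution series to 10^-7. Verify purity and compare with the source, because abundant lineages can be missed.

This procedure rests on few sites and is untested far above 30°C. Semisolid medium remains reasonable for populations living below about 25 µM O2.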